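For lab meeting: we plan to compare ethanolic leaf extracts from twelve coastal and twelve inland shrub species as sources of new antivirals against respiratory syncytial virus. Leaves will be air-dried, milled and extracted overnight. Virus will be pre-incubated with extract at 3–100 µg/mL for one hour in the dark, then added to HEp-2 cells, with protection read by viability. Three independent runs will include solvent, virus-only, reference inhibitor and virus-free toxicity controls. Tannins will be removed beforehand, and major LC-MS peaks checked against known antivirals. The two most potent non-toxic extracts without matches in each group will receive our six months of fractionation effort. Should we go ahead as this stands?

I'm assuming that protection means antiviral activity, that activity without a database match means new chemistry, and therefore that the most potent unmatched extracts deserve six months. The first step looks sound. The solvent, toxicity and reference controls cover the ordinary assay failures, and the virus-free wells should expose direct interference with the viability reagent. Tannins would be an obvious source of nonspecific inactivation, but they are being removed.

The second step is weaker, because I'm checking only major peaks. Could a minor, familiar compound win in both habitats? Every leaf contains chlorophyll, and drying and ethanolic extraction can convert some into pheophorbides and related pigments. These enter lipid membranes and generate singlet oxygen under light, inactivating enveloped viruses such as RSV. Cells can repair membrane damage while virions cannot, so the effect can look selective. Tannin removal would not reliably eliminate these pigments.

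If I guess that pheophorbide makes up 0.1% of an extract, then 100 µg/mL supplies about 170 nM. That is plausibly enough for photoinactivation from a peak I might never inspect. Differences in chlorophyll breakdown between species could then determine my ranking, reproducibly across all three runs.

The dark pre-incubation helps, but it covers only that hour. Virus and extract are also together during mixing and plating, presumably under cabinet or room lights, before the virus has entered cells. I don't know whether that exposure is sufficient. I also recall, less securely, that these pigments have some antiviral activity without light. Results differ between labs, though, on whether traces can explain an extract's protection after dark incubation. Either route could send all four fractionations towards the same known compounds, and checking would take only a few weeks.

I would run the screen, but the risk of rediscovering chlorophyll derivatives is too substantial to keep the selection rule as it stands. Before choosing the four, I would retest the leading extracts with light minimised throughout versus deliberate illumination, and again after pigment depletion confirmed by targeted LC-MS. The six months should go to those that stay potent without light or pigments.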